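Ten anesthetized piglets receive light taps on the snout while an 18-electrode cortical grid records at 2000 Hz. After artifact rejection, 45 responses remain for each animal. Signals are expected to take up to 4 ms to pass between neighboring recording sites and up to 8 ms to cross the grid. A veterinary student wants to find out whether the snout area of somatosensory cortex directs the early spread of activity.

Question 1. Why should she avoid putting all 45 responses into one General Linear Kalman Filter with adaptation constants of 0.02?

Spanning 8 ms requires 16 lags. A joint filter adapts rapidly but with high variance, and its false connections multiply as lags are added. The true driver can disappear among them even when the model fit looks excellent.

Question 2. What should she do instead?

She should run 45 separate fits per piglet, starting at order 16 with both constants at 0.02. She then converts each fit to squared partial directed coherence and averages over responses and the chosen frequencies. This recovers the driver more reliably, though its peak appears late. Keeping the joint filter would require a lower sampling rate or far smaller constants.

Question 3. How can she tell whether the snout area really leads?

She takes its summed outflow at its peak, subtracts that of the strongest competitor, and bootstraps the difference across piglets. The whole 95% interval should be positive. Because the suggested settings are provisional, this should also hold when she changes them slightly.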